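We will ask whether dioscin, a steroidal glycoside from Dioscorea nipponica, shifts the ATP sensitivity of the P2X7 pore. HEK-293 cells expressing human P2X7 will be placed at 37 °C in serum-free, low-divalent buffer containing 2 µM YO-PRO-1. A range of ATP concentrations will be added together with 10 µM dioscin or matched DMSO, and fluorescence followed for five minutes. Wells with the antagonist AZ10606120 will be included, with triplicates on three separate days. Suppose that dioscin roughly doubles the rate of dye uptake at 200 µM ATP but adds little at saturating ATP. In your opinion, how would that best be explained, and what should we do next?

I would first suspect that dioscin is permeabilising the membrane, and would not yet claim a shift in ATP sensitivity. The next step is to test dioscin without ATP and in parental HEK-293 cells, and to examine the dioscin wells containing AZ10606120.

Dioscin is a saponin that interacts with membrane cholesterol, much as digitonin does. At 10 µM, with no serum to bind it, it could readily admit YO-PRO-1 within minutes. That leak could double a modest rate at 200 µM ATP yet add little at saturating ATP, where uptake is already fast and staining may approach its ceiling. A true positive modulator would give the same pattern, so repeating the curves cannot separate the two.

Uptake that persists with antagonist, without ATP or in parental cells would indicate membrane damage, especially if accompanied by LDH release. If the extra uptake requires both ATP and P2X7 and is abolished by antagonist, potentiation becomes the better explanation. It should then be confirmed as a lower ATP EC50 at non-lytic dioscin concentrations, ideally by patch clamp.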